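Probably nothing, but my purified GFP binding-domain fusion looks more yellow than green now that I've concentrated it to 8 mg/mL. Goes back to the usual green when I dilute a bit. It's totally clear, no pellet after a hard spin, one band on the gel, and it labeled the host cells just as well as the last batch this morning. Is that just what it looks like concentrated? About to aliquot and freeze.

Yes, that's what concentrated GFP looks like, so go ahead and freeze it. At 8 mg/mL it absorbs most of the blue light passing through, which makes the solution look yellow, and it reabsorbs some of its own bluer green emission. A clear solution, a single band and normal labeling all say the prep is good.

1. Make single-use aliquots, around 10 to 20 µL, in low-binding tubes.
2. Keep the storage buffer that worked for the last batch. If you haven't frozen this protein before, 10% glycerol is a sensible addition.
3. Snap-freeze and store at −80 °C, protected from light.
4. Thaw quickly in your hand, move to ice and spin briefly before diluting.

Save this morning's images and exposure settings as a reference for checking aliquots later.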